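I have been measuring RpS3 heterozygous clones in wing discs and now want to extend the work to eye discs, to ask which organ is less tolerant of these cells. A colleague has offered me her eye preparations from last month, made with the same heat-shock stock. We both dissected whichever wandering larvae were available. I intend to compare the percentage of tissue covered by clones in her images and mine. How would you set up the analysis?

A quick comparison could credit the organ with a difference caused by the animals you each picked. In the wing pouch, Minute coverage is substantially lower in males than in females. A male-rich wing collection would make the wing look unusually intolerant, and your separate heat shocks add another source of error. I would collect fresh material as follows.

1. Sort larvae by sex before opening them, taking males and females from the same vials. Keep them in separate labelled dishes through staining.

2. Dissect eye and wing discs from each animal, and record the pairing and heat-shock batch. Any additional genotype needs same-sex controls in its own batch.

3. Calculate wing coverage as loser area over pouch area. Define an equally consistent reference region in the eye, and compare organs within each sex.

4. Estimate the male–female difference separately for each organ. The wing effect rests on one laboratory's evidence, and you cannot assume its size or direction in the eye. Do not apply a wing-derived correction to your colleague's images.

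5. Make neutral clones in parallel, since organs may differ in induction and growth. In the wing, neutral clones show no sex gap, whereas the Minute gap remains with autosomal hs-FLP. X-linked FLP dosage is therefore an unlikely cause. Use both checks if a gap appears in the eye.

6. Measure death directly with an apoptosis stain and stacks that include the basal surface. Score the dying fraction of losers within roughly two cell diameters of winners, about 8 µm in the wing, and separately in clone centres. Expect similar border death in male and female wings despite their different coverage.

7. Interpret area alongside death. Lower coverage without more border apoptosis suggests a growth difference. Describe an organ as killing losers more readily only if the death measurements support it.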